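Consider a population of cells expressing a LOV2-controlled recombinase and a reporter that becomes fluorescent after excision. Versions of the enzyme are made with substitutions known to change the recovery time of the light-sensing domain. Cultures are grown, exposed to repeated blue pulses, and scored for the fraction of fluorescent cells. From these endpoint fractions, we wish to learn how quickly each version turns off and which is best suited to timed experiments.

An excised reporter stays excised, so an endpoint records all activity since expression began, including activity in darkness. A constant dark rate L acting for time T converts a fraction 1 − exp(−LT) of convertible cells. Long growth thus magnifies a small leak.

We cannot assume that mutants share the parent's L. Mutations that speed or slow recovery often raise it, perhaps by loosening the fold that holds the Jα helix, and some abolish the light response. The first step is therefore to build several candidates and compare each with the parent, lit and unlit, at matched growth times and a fixed temperature. Keep only tight, responsive switches. Support for this expectation is thin and varies among laboratories, so the screen also tests it.

Next, measure the ceiling C, since plasmid loss leaves some cells unconvertible. If the dark fraction is D, only C − D remains available to light. Induction is therefore I = (light − D)/(C − D). Report D separately, because this normalization hides it.

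Light activates subunits and thermal recovery deactivates them, giving dp/dt = kon(1 − p) − koff·p for the active fraction. Here kon is proportional to intensity, roughly one per second in bright light. If DNA sites are saturated and at least x of four subunits must be active, then

R = R0 Σ [4!/(j!(4 − j)!)] p^j (1 − p)^(4 − j), summed from j = x to 4.

Unconverted cells disappear at rate R, so I = 1 − exp(−∫R dt). These equations omit leak, which is why screening comes first.

Lower R0 reduces activity under every schedule, while higher koff costs most during long gaps. To separate them, use 10- and 60-second periods at 10–50% illumination, and fit both parameters for every variant.

Finally, vary x, verify that the parent's lifetime is tens of seconds, and quote koff relative to the parent, since absolute values depend on x. Expect that this ratio may be much closer to one than isolated-domain measurements suggest.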